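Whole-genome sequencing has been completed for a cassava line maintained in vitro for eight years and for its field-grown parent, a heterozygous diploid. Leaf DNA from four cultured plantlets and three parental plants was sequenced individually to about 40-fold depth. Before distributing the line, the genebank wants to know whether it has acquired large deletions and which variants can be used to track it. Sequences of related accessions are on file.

Each plantlet will receive its own deletion analysis. Years of subculture can leave lineages unevenly distributed among plants and tissues. A merged alignment would dilute their signals, and intersecting the four call sets could discard the line's predominant deletion because one sampled leaf lacked it.

First, we will select reliably mapped sites that are heterozygous in all parental plants, starting at depth above 10 with more than five reads supporting each allele. Noise thresholds will come from comparing parent with parent, as disagreement among cultured plantlets may be biological.

Second, we will chart each plantlet's allele fractions and normalized depth against the parent, examining wide windows and short consecutive runs. Adjacent sites will provide the corroboration. Sites excluded by SNP-cluster filters will be reinstated within candidate regions.

Third, we will allow for mixed tissue. When a proportion f of cells lacks one copy, the lost allele has expected fraction (1−f)/(2−f), and relative depth is 1−f/2. Complete loss gives no heterozygosity and half depth, whereas f = 0.5 gives a fraction of 1/3 and three-quarters depth. Allele loss at normal depth will be recorded as a possible copy-neutral event. Every supported region will be retained and marked as shared or confined to one sample.

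Fourth, we will genotype two sites per region in about fifty plantlets drawn from across the culture batches, with parental controls. Roots, stems and leaves of the same plants will be compared to detect chimerism. Prevalence will be reported from this survey, since a deletion sequenced once could be either rare or common. Digital PCR will resolve doubtful copy numbers.

Finally, tracking markers will be point variants found in all four plantlets, absent from the parent and related accessions, and verified in independent plants.

The report will note that repetitive regions and losses in few cells may escape detection, and that effects on field performance remain untested.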